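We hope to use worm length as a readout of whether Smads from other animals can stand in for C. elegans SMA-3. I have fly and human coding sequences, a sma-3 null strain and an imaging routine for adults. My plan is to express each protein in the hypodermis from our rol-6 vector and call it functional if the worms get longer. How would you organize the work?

Change the driver to elt-3 before cloning the panel. Even worm SMA-3 can fail to restore length from rol-6 or dpy-7, although both promoters work in the hypodermis. Your plan could therefore label a functional protein inactive.

Begin with worm sma-3 under its native, elt-3 and rol-6 promoters, keeping the cassette and strain constant. The preference for elt-3 is provisional and not every lab sees the same pattern, so let this pilot decide. Allow for elt-3 giving only about half the native gain, or less.

Next, test the foreign proteins with the driver that worked. Raise several lines each, selecting fluorescent larvae. Measure at 96 hours after egg laying at 20°C, then near 120 hours when all are laying, because faster maturation exaggerates early rescue. Report 100 × (carrier mean / non-carrier sibling mean − 1).

Before scoring any construct as negative, add it to myo-2 and marg-1 constructs expressing the same protein, and compare with that pharyngeal pair alone. Hypodermal expression that does nothing by itself can add substantial growth in this combination.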